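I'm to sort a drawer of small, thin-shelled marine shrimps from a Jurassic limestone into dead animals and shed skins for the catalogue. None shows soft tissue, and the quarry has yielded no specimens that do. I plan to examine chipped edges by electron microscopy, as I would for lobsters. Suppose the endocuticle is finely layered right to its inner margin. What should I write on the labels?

I can't write "carcass" on that evidence. Moults of a thin-shelled fossil prawn can keep their endocuticle lamination, fine inner laminae included. The evidence is limited to phosphatised adults of one freshwater species, so for my marine shrimps it is only a risk, but I could be cataloguing shed skins as deaths.

To trust the layers, I'd need to compare muscle-bearing carcasses with clear moults from these beds and find that only the moults consistently lack them. Without soft tissue, I can't establish those groups. I'll write "laminated cuticle, moult or carcass indeterminate".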